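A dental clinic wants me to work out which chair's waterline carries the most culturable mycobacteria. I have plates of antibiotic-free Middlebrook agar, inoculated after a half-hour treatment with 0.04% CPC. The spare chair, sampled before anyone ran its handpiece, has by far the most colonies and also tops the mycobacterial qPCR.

That idle line may hold enough ordinary bacteria for CPC survivors to fill the plate. Its colonies could be under 10% mycobacteria, against three quarters or more from cleaner lines. Stagnation can raise both populations, so qPCR cannot confirm these colonies. Heterotrophic plate counts will warn me better.

Before ranking chairs, I will identify a random 10% or more of each sample's colonies by MALDI-TOF and multiply its count by the mycobacterial fraction of isolates analyzed. If the spare chair's count collapses despite high qPCR, I will call its culture compromised without clearing the line.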